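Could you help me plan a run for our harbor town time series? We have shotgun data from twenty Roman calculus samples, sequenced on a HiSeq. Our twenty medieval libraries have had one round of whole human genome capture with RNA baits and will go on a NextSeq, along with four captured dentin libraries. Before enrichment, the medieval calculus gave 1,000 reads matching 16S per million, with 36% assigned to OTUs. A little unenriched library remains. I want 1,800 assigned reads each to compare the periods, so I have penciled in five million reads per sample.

Plan on about ten million reads for each captured calculus library. After this enrichment, expect only about half the usual share of 16S matches to receive an OTU. A steady 16S proportion, human content below 1%, and longer human fragments do not rule out that loss. Its cause is unknown, and I would not count on a different sequencer to remove it.

1. Forecast assigned reads as N × p × r. Here N is the captured 16S count, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. Starting with r = 0.5, your proposed run gives 5,000 × 0.36 × 0.5 = 900. Doubling it reaches 1,800, with no margin.

2. Treat dentin separately, using its own N and p and an r of 0.15–0.3. Those four libraries may never yield enough for a profile.

3. Use your spare material to measure r. Sequence several libraries in both enriched and unenriched form on the NextSeq, and process them identically. Record the 16S proportion and the assignment rate separately. The starting factors have thin support, from a single protocol, so replace them with your own.

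4. Examine duplication before buying the full run. It can climb steeply after capture, and extra depth may simply reread the same molecules. If assignment has fallen, also search the rejected reads for host matches, low complexity, and chimeras.

5. Set the rarefaction depth from assigned counts, and compare each pilot pair at equal depth. Calculus phylum proportions should remain similar despite the smaller yield.

6. Validate finer ranks, diversity measures, and functional profiles in those pairs before combining the datasets for such analyses. Only your medieval group was captured, so any effect of enrichment would look like a change over time.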